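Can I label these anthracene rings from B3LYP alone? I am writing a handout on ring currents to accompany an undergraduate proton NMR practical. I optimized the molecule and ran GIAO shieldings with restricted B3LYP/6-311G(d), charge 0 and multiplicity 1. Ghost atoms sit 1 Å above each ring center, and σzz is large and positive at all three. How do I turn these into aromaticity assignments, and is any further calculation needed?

Yes, B3LYP is adequate for these labels.

The time to distrust it for acene ring assignments is when the unrestricted version is applied to the lowest triplet. There it can make NICS(1)zz too positive by about 10–30 ppm, so that a nonaromatic ring appears antiaromatic, and one turns to full π-space CASSCF or a UHF cross-check. Your restricted calculation with multiplicity 1 describes the closed-shell ground state, which is also what your students will have in their NMR tubes. That triplet problem does not arise, so follow the ordinary procedure.

1. Confirm that the optimization and the shielding calculation converged and that the molecule is planar.

2. Inspect the coordinates that the program actually used, since many programs reorient the input. The z axis must be perpendicular to the rings. If another axis is the normal, use its diagonal tensor component instead.

3. Check that each ghost atom lies 1 Å along that normal from the average position of its ring's six carbons.

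4. Reverse the sign of the shielding to obtain NICS(1)zz = −σzz. Take care to read the tensor component, because the isotropic value printed nearby is a different quantity.

5. Assign clearly negative values as aromatic, clearly positive ones as antiaromatic, and those within a few ppm of zero as nonaromatic. Ground-state benzene, at roughly −27 to −30 ppm, gives a sense of scale.

6. Verify that the two end rings match, as symmetry requires. A mismatch usually points to a misplaced probe.

Your large positive shieldings become large negative NICS values, so all three rings are aromatic by this criterion. This fits the downfield proton signals your students will see, because the same current that shields points above a ring deshields its outer edge. State the functional, basis, electronic state and probe height in the handout, and use the numbers you have.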